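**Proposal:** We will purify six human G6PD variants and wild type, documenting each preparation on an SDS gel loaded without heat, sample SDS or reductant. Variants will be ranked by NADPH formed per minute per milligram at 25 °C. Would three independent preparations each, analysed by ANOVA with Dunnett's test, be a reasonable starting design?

**Review:** Gels beside a functional ranking made me ask whether appearance was replacing performance, since a protein can pass an easy test and fail a harder one. An altered filament-forming enzyme can look normal on native gels yet show mostly free dimers by electron microscopy.

With G6PD, healthy enzyme runs mostly as monomer, while severe variants can keep a slow, defective dimer. Reports are mixed, so anyone ranking from gels should quantify each band's share and check it against activity.

That error, however, requires bands to determine the score. Yours comes from NADPH production, which is the function itself. Proceed with three preparations, and compare each variant's specific activity with wild type as proposed.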